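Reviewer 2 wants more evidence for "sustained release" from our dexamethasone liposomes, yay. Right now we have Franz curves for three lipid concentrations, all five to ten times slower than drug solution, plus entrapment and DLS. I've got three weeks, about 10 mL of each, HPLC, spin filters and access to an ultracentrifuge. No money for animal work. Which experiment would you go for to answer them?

I'd run a dilution release experiment without a membrane, since slow Franz curves can simply reflect drug partitioning into lipid, or the membrane holding back liposomal drug while passing solution freely.

- Dilute each formulation 100-fold into PBS at 37 °C in triplicate, staying below about 10 µg/mL dexamethasone.
- Sample immediately, at 5, 15 and 30 minutes, and at 1, 2, 4, 8 and 24 hours.
- Spin-filter briefly and assay free and total drug. Check filter recovery with drug solution first, and ultracentrifuge if it's poor.
- Include a tenfold dilution and, if available, freshly spiked blank liposomes.

Release over hours supports your claim. An immediate plateau that rises with dilution indicates partitioning, which is quite likely with dexamethasone. In that case, report "slower delivery across a membrane" instead. Pilot one formulation first to check timing and HPLC sensitivity. If time allows, compare rate, lag and membrane-retained drug for all three on two membrane types.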